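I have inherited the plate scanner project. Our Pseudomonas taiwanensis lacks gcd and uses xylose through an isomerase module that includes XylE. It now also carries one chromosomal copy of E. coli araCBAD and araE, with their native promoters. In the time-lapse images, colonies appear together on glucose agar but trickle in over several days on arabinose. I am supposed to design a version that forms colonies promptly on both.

Those stragglers could be mutants escaping a harmful gene, which I should test before boosting uptake or expression. In this background, even one natively regulated araE copy can impair arabinose growth, while araCBAD alone supports it well. I will restreak late colonies from independent cultures and sequence the cassette in those that now grow promptly. Recurring araE stops or frameshifts would argue for removal. Then I will put only araCBAD into the unevolved parent. Results differ between labs, so I need to see its appearance times and expansion rates match those isolates.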